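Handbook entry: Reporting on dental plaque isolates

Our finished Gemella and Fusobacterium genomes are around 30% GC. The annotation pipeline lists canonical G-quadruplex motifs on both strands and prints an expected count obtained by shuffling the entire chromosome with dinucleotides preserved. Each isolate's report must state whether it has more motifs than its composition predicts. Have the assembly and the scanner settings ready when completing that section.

1. Redo the dinucleotide shuffle inside consecutive 1-kb windows, keeping their order. Low-GC chromosomes often have kilobase-scale G-rich patches where motifs readily occur by chance. Chromosome-wide mixing destroys them, exaggerating enrichment.

2. Scan 1,000 rejoined replicates with unchanged settings to obtain a fair reference. Take p = (1 + replicates matching or exceeding the real count)/1,001.

3. Write "enriched" only if this test agrees, because most chromosome-wide calls may fail it. If the excess vanishes, describe it as shared with the surrounding sequence, which leaves function an open question.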